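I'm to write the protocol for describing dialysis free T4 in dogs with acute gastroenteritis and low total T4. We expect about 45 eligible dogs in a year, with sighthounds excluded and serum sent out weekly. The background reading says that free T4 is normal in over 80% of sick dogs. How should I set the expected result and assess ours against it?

Naturally low values in greyhounds and their relatives needn't bother me, as those breeds are excluded. What does bother me is that our entry criterion is correlated with our outcome. A rate earned partly by easy cases won't survive intact once they are removed. The easy cases here are dogs with normal total T4, which almost always have normal free T4, and we won't have any. If I promise 80%, an ordinary result could look like assay failure or a cluster of hypothyroidism.

I'll therefore state a range, 41% to 97% normal, for sick euthyroid dogs with low total T4. Reports conflict without a known explanation, and the proportion can move a long way with measurement conditions, so we might see no shortfall at all. I'll ask our laboratory for its kit, reference interval and results in comparable dogs with low total T4.

We'll keep to that laboratory, thaw once, and count one admission sample per dog, with an exact binomial interval. Since two low hormone results during illness don't establish hypothyroidism, I'll book each dog for repeat testing once recovered, two to four weeks after discharge.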